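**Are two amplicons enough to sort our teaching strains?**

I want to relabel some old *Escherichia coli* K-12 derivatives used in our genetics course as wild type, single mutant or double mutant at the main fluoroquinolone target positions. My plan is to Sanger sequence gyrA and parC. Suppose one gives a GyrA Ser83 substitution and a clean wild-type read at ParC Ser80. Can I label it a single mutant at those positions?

**Best answer**

Yes. A wild-type parC read misleads when the cell has another version of the gene that the reaction does not amplify. That happens in Japanese *Mycoplasma bovirhinis*, where the Ser80 change often lies only in a divergent homolog called parC′. Your strains are K-12, which has one parC and no such extra version, so your amplicon covers the very position you are asking about.

The ordinary procedure will do:

1. Streak each stock and pick a well-separated colony. This ensures that the two reads describe the same clone.
2. Grow the colony in broth and extract its DNA, keeping the stock number on every tube.
3. Amplify the quinolone resistance-determining regions of gyrA and parC in separate reactions. Use standard *E. coli* primers and the cycling conditions appropriate to those primers and your polymerase. Include wild-type K-12 DNA and a water blank, as in any PCR run.
4. Run a little of each reaction on a gel. You should see one band of the expected size from each template and none from the blank.
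5. Purify the products and sequence them with the PCR primers.
6. Align the reads to the K-12 reference, translate them, and record the residues at GyrA 83 and ParC 80. The conventional numbering comes from *E. coli*, so there is nothing to convert.
7. Assign the labels. Serine at both positions is wild type, a substitution at one is a single mutant, and substitutions at both make a double mutant.

For the strain you describe, write "GyrA Ser83 single mutant, ParC Ser80 wild type" in the stock list, add the identity of the substituted residue, and put it back in the teaching collection.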